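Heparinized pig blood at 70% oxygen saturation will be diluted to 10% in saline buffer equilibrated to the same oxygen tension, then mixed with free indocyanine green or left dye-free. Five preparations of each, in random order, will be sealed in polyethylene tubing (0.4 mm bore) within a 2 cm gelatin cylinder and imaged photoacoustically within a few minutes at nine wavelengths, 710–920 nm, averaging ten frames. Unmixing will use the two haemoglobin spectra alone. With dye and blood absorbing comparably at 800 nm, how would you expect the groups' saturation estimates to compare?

The dye-free preparations should read near 70%, and those containing indocyanine green should read considerably lower. With only two spectra available, the fit must assign the dye's absorption to haemoglobin. The dye absorbs strongly from about 710 to 810 nm and very little beyond 850 nm, a tilt that resembles deoxyhaemoglobin far more than oxyhaemoglobin.

A real change in oxygenation could confuse this comparison, since polyethylene is somewhat permeable to oxygen and the bore is narrow. However, the buffer starts at the blood's oxygen tension, most of the oxygen is held on haemoglobin, and a few minutes allows little exchange through the wall. Both groups also sit in the same tubing for similar times, in random order, so any small drift would be shared and could not create a large gap between them.

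The expected difference therefore holds. The dyed samples will appear less saturated, by roughly 15 to 25 percentage points depending on the dye's exact spectrum, and this will be an unmixing error, with true saturation essentially equal in both groups.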